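A yeast biologist would assume that sorbitol, harmless alone, stays harmless beside mating pheromone. In fact the pair kills many cells, nobody knows why, and the dead ones' misleading fluorescence suggests that a cell can answer only one stimulus at a time.

A neuroanatomist might equally trust a viral vector because its harmless version stays in one pathway. With a lethal cargo, disintegrating terminals possibly release vector, imitating protein transfer to neighbouring neurons. Each borrows reassurance from a gentler condition and then reads injury as signalling.

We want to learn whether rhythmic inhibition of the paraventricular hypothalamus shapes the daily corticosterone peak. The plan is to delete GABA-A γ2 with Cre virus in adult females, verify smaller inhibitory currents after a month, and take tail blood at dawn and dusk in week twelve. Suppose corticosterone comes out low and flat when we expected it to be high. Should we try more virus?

My gentler condition is the one-month check. By weeks eight to twelve, adult γ2 deletion can kill these neurons, probably through sustained excitation. Low hormone might therefore reflect missing cells, like the yeast's missing reporter, and more virus could enlarge the lesion. Whether the neurons driving corticosterone are among the casualties needs checking.

I'll keep the dose and examine brains at four, eight and twelve weeks for cleaved caspase-3 and neuron number, counted without relying on the reporter, taking blood at each stage. Then I'll address rhythmicity by replacing γ2 in adults with a constantly expressed copy. I'll interpret those hormone profiles only once steady inhibition and survival through week twelve are confirmed.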